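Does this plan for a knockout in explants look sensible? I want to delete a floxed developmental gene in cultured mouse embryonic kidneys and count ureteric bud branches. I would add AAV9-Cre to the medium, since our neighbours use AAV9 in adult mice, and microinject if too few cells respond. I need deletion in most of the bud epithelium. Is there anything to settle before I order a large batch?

Settle the serotype first. A good reputation in mice doesn't guarantee transduction in a dish. In human stem-cell-derived kidney organoids, AAV6 in the medium labels broadly within three days, AAV2 weakly and AAV9 hardly at all. The gap also occurs in monolayers, so penetration alone cannot explain it, and injection could leave you just as stuck. My own hunch is that the capsids use different receptors, though stock quality might play a part.

Mouse explants may rank them differently, so get small aliquots of AAV6 and AAV9 carrying the same GFP cassette. Give a few kidneys each vector at an equal dose, starting at 100,000 vector genomes per cell, and leave a few untreated. Look at 72 hours and about a week. Section and co-stain for ureteric bud, because a glowing explant can have unlabelled epithelium inside. With Cre, you will also need to measure deletion directly.

Hold the big order, and make it AAV6-Cre if AAV6 clearly labels more bud cells without harming growth or branching.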